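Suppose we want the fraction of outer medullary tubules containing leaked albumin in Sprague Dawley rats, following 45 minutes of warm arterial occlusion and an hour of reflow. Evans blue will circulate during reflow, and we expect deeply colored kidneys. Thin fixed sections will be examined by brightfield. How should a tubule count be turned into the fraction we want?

Let f be the fraction of tubules containing leaked albumin, and p the probability that such a tubule looks positive. Assuming no false positives, the observed fraction equals p × f.

For Evans blue in these sections, p is near zero, even when the organ is dark blue. The count therefore approaches zero whatever f is.

Albumin immunostaining does reveal affected tubules, although its superiority on matched sections is unestablished, and equating its count with f assumes p approaches one. Immunostain, then report 100 × tubules with luminal or diffuse cytoplasmic albumin / tubules examined.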